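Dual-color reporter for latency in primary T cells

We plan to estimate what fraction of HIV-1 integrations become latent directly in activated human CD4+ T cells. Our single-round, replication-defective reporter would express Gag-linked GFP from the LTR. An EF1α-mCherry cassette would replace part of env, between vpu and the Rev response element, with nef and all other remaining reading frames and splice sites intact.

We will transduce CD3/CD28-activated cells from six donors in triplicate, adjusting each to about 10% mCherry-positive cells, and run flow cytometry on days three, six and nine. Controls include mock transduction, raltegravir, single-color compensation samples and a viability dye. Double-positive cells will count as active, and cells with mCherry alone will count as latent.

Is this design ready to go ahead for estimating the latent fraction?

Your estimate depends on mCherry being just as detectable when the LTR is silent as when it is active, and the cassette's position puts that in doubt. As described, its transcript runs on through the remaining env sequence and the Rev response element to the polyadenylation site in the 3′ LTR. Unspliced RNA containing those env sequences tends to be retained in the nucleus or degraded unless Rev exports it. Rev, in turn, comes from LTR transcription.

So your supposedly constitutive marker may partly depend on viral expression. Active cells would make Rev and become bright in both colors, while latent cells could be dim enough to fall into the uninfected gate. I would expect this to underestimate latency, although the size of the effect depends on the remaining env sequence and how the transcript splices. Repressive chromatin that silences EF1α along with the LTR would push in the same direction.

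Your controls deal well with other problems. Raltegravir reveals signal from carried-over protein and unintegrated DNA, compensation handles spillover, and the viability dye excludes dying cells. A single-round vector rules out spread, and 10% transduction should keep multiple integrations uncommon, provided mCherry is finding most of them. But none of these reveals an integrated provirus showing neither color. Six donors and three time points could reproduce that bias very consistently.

Reporting latency among detectable infections would make that limit explicit, but could the cassette also create silent cells? Between vpu and the Rev response element, it lies inside the intron separating the tat and rev coding exons. Extra sequence and a strong promoter there could reduce both messages even with every splice site intact. Less Tat would weaken the LTR, and less Rev would keep Gag-GFP RNA in the nucleus. Infections that should have been active would then show mCherry alone and inflate your estimate.

Reports on this placement are mixed, so it is a risk to test in your own construct before using six donors. Transfect the reporter and its parent without the cassette side by side, and measure spliced tat and rev RNA by RT-qPCR, normalized to gag. If the levels are comparable, go ahead. If the reporter makes much less, move the cassette downstream of the second tat and rev coding exons, accepting the loss of Nef and keeping env inactivated, then repeat the comparison.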